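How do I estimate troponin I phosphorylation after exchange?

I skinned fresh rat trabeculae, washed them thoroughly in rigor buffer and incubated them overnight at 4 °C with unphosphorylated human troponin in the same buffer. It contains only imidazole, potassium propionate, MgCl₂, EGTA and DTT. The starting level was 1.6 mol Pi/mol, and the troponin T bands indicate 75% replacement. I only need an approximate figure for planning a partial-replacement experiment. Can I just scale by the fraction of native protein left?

Your exchange buffer contains no ATP, and you washed the muscles thoroughly before adding troponin. That makes simple scaling appropriate.

The estimate can fail when freshly skinned muscle spends the night with both recombinant troponin and ATP. Under those conditions, kinases left in the tissue appear to phosphorylate the incoming protein even at 4 °C, and the final level can be well above what replacement predicts. Kinases need a phosphate donor, though, and your incubation supplies none.

Go ahead with (1 − f) × P, where f is the exchanged fraction and P is the initial level. For your muscles, that gives (1 − 0.75) × 1.6 = 0.4 mol Pi/mol. This phosphate sits on the quarter of the troponin I that is still native, so call the preparation partially phosphorylated. Your purpose requires no extra treatment.

If you later publish the figure, label it as calculated or measure it on a Phos-tag blot. For the blot, include standards from both species, because singly phosphorylated human troponin I runs with the unphosphorylated rat protein.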